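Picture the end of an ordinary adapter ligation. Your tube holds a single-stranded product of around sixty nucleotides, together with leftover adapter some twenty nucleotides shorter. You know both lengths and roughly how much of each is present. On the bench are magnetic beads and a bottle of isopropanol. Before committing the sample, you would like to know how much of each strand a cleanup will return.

You might guess that a tube containing two-fifths isopropanol would give back at least half of everything. For the adapter, that guess can be severalfold too high, because each length has its own steep binding curve. At 7.5% PEG, half recovery takes about 39% isopropanol for 58 nucleotides, 48% for 37, and 53% for 30.

So choose a concentration between your two curves. At 41%, you keep most of a 58-mer and only about a tenth of a 37-mer. Go lower for purity or higher for yield, but don't expect to separate strands much less than twenty nucleotides apart.

To find the total volume, subtract the isopropanol fraction from 0.625 and divide your sample volume by the result. Bead suspension, containing 20% PEG and 2.5 M NaCl, makes up three-eighths of that total. For 50 microliters at 41%, add 87 of beads and 95 of isopropanol.

Pipette carefully, since three percentage points can double recovery. These figures come from one bead formulation, and PEG in ligation buffer calls for recalibration. Measure each strand's recovery by fluorometry at your chosen percentage and three points either side, then check the mixture on a gel.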